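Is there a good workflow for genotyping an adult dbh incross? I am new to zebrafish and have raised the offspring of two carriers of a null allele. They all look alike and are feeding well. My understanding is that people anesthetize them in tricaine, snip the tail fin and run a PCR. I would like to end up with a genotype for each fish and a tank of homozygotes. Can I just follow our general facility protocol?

Genotypes like these come from tissue cut under anesthesia, so you always choose the dose before you know what the fish is. That matters here, because the common 0.16 mg/ml tricaine bath often kills dbh−/− adults. Their siblings, three quarters of the tank, wake normally and make the protocol seem fine.

Use 0.08 mg/ml, which homozygotes survive, for the entire group from the very beginning. One liter takes 20 ml of buffered 4 mg/ml stock and 980 ml of system water. Work fish by fish, cutting when it loses its balance and ignores a mild pinch but still breathes evenly. Be patient and keep the bath unchanged. If one will not go under, let it recover and consult your vet. Revive each in fresh water immediately, and check again that evening and next morning.

The evidence is one laboratory's everyday experience, so type any dead fish and see whether deaths or slow recoveries cluster among the homozygotes. Keep carriers for routine breeding too, because mating is sometimes fatal to the mutants.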